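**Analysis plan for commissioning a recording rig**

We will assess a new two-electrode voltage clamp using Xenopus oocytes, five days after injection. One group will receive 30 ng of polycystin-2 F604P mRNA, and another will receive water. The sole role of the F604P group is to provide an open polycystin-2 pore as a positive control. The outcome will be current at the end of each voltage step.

This gain-of-function mutant can mislead when the question concerns normal regulation, because polycystin-1 with an engineered signal peptide lowers its inward current while raising that of wild type. Such work calls for 90 ng of wild-type mRNA and recording on day 7.

Here we need only an open pore by day 5, when F604P conducts and wild type still looks silent. We will retain 30 ng, since bench experience is that 60 ng kills most oocytes by then. We will proceed with F604P and compare its mean current–voltage curve with that of same-age water controls.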